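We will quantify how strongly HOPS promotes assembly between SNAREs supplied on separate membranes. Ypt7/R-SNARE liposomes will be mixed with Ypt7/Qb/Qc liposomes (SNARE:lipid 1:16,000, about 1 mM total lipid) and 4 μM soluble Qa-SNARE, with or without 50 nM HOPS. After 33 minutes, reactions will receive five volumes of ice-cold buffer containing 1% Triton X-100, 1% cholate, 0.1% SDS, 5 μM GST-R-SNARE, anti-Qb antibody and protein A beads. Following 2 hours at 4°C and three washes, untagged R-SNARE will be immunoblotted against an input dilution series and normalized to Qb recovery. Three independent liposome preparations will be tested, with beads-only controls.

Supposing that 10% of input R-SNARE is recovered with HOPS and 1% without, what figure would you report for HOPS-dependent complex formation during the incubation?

Consider what an R-SNARE experiences here. For 33 minutes it can meet Qb and Qc through contact between membranes, and once zippered with them and Qa it stays assembled, since there is no Sec17/Sec18 to release it. Its liposome may then fuse, turning a trans complex into a cis complex, but that still records an assembly event.

If it is still free at lysis, it gets two hours among solubilized partners, which could create complexes after the incubation. However, your R-SNARE starts at no more than roughly 60 nM and falls to about 10 nM, while GST-R-SNARE arrives with the detergent at about 4 μM. With that 400-fold or greater excess, newly available Q-SNAREs will overwhelmingly take the tagged competitor, which runs separately on the blot. Late assembly is therefore very unlikely to explain your difference. Complexes already zippered should survive cold detergent with little exchange.

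I would report that HOPS-dependent assembly accounts for 9% of input R-SNARE (10% minus 1%), a tenfold level relative to the no-HOPS reaction, assuming these values are corrected for beads-only background and Qb recovery. Describe it as total complex formed by 33 minutes, including both trans and post-fusion cis complexes.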